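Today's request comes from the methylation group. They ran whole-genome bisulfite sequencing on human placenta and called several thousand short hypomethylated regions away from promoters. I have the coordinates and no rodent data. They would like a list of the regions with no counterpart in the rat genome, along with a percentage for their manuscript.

Lists like this come from looking up coordinates in a precomputed genome alignment, whose pipeline chose anchors and discarded matches by its own rules. A region can therefore go missing simply because that pipeline overlooked it. Another pipeline may place just as many regions while overlooking different ones, so liftOver alone would give me too long a list at any setting.

I will use human-to-rat chains with minMatch 0.1, and also the independently built Ensembl EPO mammalian alignment, after matching assemblies. In EPO, one base aligned to a rat base is enough. Only regions that fail both searches go on the list, and their count divided by the total gives the fraction "not alignable by either method."

That might remove about half of the liftOver failures. I have little basis for expecting the same in methylation data, so I will count what each source adds. To catch false matches, I will compare shared placements, examine the genes flanking some rescues, and try a stricter base requirement.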